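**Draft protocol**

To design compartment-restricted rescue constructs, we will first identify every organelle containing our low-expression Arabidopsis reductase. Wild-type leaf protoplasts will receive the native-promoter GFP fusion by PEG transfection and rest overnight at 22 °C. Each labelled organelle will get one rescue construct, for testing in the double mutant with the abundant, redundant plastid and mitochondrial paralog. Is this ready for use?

**Comments**

The survey looks for a minor protein only where its major stand-in remains. That setting can conceal one of the minor protein's locations despite sensitive imaging, although the finding is limited to one pair and its cause is unknown. If your reductase's mitochondrial pool is concealed, you will build only a plastid construct and leave a possible site of action untested.

Compare backgrounds before designing the constructs:

1. Verify a healthy single knockout of the paralog.
2. Transfect it and wild type together with the native-promoter fusion.
3. Give further wild-type cells a UBIQUITIN10-driven fusion.
4. Image single sections at about 24 hours, matching settings between genotypes and exposing for the fainter organelle.
5. Include a rescue construct for any organelle revealed by both added conditions, treating overexpression-only signal as possible mistargeting.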